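# Label human acinar cells by transducing overnight in the cold

In freshly isolated human exocrine pancreas clusters, overnight exposure to Amylase-Cre and floxed-stop GFP adenoviruses labels more cells at 4°C than at 37°C, when the cells are then plated warm. Transducing at the usual 37°C therefore leaves you fewer cells to trace.

Add both viruses to fresh clusters at a multiplicity of infection of 100 each, and refrigerate overnight at 4°C. Wash, seed directly into tissue culture plates, and culture at 37°C for five days before scoring GFP. Rewarming is essential, because cells kept cold show almost no GFP. Expect to label a little under a third of the cells, and expect them to become duct-like once warm. Include a reporter-only well, and resolve any leak before tracing.

Keep both the overnight exposure and the direct plating. With a three-hour exposure, cold transduction gives less GFP than warm after five days in warm suspension, though more after subsequent plating. Whether overnight cold transduction helps cells that stay in suspension isn't established.

If labelling must wait, store the clusters at 4–8°C for up to a week, transduce for three hours at 37°C, and plate warm. After a week, chilled cells label several times better than cells kept warm. Beyond ten days, chilled clusters show signs of necrosis.

Cold preserves amylase transcripts and protein, which collapse over days at 37°C. Together with the storage benefit, this suggests that cold delays Amylase promoter silencing, so more cells make Cre on rewarming. That explanation is only partly tested, and cold may instead improve virus delivery, since warm clusters compact into spheres. The procedure stands either way.

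Before adapting it to another system, split one preparation between overnight exposure at 4°C and 37°C. At each temperature, test the virus pair and reporter alone in replicate wells. Plate warm and count the fraction of GFP-positive cells on day five. Provided reporter alone stays dark, use cold if its gain exceeds the scatter between wells, and otherwise stay warm. This shows whether cold helps, but not why.

The benefit is known for human exocrine clusters with this virus pair and dose, and isn't established for other promoters, species or cell types. Stay at 37°C for lentivirus, which fails in these cells at 4°C, and for a three-hour Amylase-Cre exposure if the experiment ends in suspension on day five. Three warm hours with a constitutive adenovirus also mark nearly all fresh clusters, though not necessarily every cell. For Amylase-Cre labelling of fresh human acinar cells that you can plate, transduce overnight at 4°C.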